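After a day, cultured rat neurons expressing a fragment of the scaffold AKAP9 give useful images. Over several days their survival drops, and dying cells can be mistaken for cells specifically prevented from growing axons. Any sustained perturbation can mislead this way once it outlasts the cells' tolerance.

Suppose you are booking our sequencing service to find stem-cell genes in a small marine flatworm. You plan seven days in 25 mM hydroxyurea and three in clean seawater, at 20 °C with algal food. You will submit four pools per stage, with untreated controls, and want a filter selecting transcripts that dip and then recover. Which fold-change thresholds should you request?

Before setting thresholds, we would ask whether the cells can withstand that week, since accumulated harm persists after its source is removed. Hydroxyurea stands where the fragment did, and your stem cells where the neurons did. If they cannot restart, the filter will discard their genes and favour those reflecting relief from stress.

We suspect this because the same regimen is not reliably reversible in juvenile liver fluke. Three days after washout those worms are growing, but nuclei marked by the replication label EdU remain few, so stem-cell transcripts should stay low. Test your species before submitting, with 24-hour EdU pulses closing both treatment and washout. If labelling stays suppressed relative to controls, select transcripts that stay down with known stem-cell markers. Request a rebound threshold only for a dose that demonstrably lets proliferation recover.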